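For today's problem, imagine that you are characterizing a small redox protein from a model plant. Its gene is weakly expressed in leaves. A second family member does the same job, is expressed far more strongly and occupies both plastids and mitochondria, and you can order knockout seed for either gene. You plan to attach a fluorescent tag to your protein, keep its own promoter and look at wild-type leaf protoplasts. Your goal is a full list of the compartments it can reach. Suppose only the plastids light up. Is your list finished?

It is not, and turning up the laser need not finish it. In Arabidopsis leaf protoplasts, BOLA1-GFP made from its own promoter appears only in plastids, even when you saturate them. Put the same construct into cells lacking its abundant paralog, BOLA4, and mitochondria appear too. A strong promoter also brings them out in wild type. Your protein has a similar partner, so this is a possibility you should test.

The most important step is to order the paralog knockout and transfect your native-promoter fusion into mutant and wild-type protoplasts side by side. Next, give another batch of wild type the fusion under a strong promoter, such as UBIQUITIN10. Include the tagged paralog as your positive control, and keep some cells for dye alone.

After 24 hours, stain with 200 nM MitoTracker Orange for 3 minutes and wash twice. Set your background threshold on the dye-only cells. Expose for the faint mitochondria, hold the settings constant between genotypes, and judge overlap in single confocal sections. Write down the fraction of positive cells in each condition.

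Now, what if mitochondria appear in the knockout but not in wild type? Add back the untagged paralog, or use a second knockout allele, to confirm that the difference depends on that gene. Also measure your own gene's transcript to see whether it rises in the mutant.

Do all this before making stable plants. In seedlings, the native-promoter BOLA1 fusion cannot be seen anywhere in wild type, and even the knockout and strong promoter combined label just a few mitochondria.

Remember that altered cells tell you where a protein can go. To claim that it normally lives there, you need to look in purified wild-type organelles. For today's question, then, run the three conditions and hand in a list that pairs every compartment with the condition in which you saw it.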